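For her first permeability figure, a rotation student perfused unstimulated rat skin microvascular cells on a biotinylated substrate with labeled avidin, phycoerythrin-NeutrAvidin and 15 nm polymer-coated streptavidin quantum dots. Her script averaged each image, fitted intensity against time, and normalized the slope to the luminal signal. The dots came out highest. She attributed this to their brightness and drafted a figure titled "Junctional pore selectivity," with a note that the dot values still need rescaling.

The proposed rescaling would probably erase a real difference. In P = (dI/dt)(V/A)/I₀, where V/A is the channel's volume-to-area ratio, brightness affects the captured slope and luminal intensity alike. It cancels as long as detection is linear and the settings match.

What needs revising is the assumption that all three tracers pass through junctional pores. Bigger means slower only along a common pathway. Dots of this kind seem to move through the cell body, and an apparent permeability some four times that of albumin-sized avidin is plausible in a resting monolayer.

Averaging discarded the spatial evidence, so she should register the original images to cell borders and nuclei. Outlines and corner spots point to junctions, whereas a haze over the cytoplasm suggests a transcellular path. If protein deposits are too dim, she can end the next run with 10 nM platelet-activating factor.

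Only the proteins belong in the selectivity figure. The dots need their own panel, labeled as apparent permeability. Their route is not firmly established, and a biotin-free control would help distinguish substrate capture from retention in cells.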